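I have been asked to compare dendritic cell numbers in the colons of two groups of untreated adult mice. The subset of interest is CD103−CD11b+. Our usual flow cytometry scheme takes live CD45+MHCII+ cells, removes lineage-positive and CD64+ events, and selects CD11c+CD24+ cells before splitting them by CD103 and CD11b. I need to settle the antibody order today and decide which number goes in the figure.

A quick tally would count some macrophages as dendritic cells. The colon has atypical ones that carry CD24 yet show no CD64, F4/80, CD88 or CX3CR1. They share CD14 with a genuine dendritic subset, and together the two fill about 30% of my final gate, so excluding CD14 would overcorrect. I will order both CD14 and CD26 and plot that gate on those axes. CD14+CD26− events are the macrophages. My figure will show the sum of CD14−CD26+ and CD14+CD26+ cells, measured in every animal.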